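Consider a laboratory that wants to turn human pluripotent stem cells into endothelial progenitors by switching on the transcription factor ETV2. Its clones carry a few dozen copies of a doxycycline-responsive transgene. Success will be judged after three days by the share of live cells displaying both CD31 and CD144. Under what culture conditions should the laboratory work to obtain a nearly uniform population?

It seems natural to support differentiating cells with a rich medium, but here the simpler one gives the purer product. Plain DMEM/F12 yields more than 95% double-positive cells. Typical figures are nearer 80% for mTeSR and 30% for LaSR, a formulation based on Advanced DMEM/F12. Supplementing the plain medium with insulin also reduces purity, and the Advanced formulation comes with insulin in it.

Cells are seeded singly on Matrigel, at 1–3 million per well of a six-well plate, in mTeSR with 10 µM Y-27632. A day later, the nearly confluent layer is rinsed and given plain DMEM/F12 with 1 µg/mL doxycycline, free of serum and growth factors. This is renewed daily until Accutase harvest at 72 hours.

The population shrinks during induction, so a growth phase belongs in the schedule. Replate about 30,000 cells/cm² on collagen IV in human endothelial serum-free medium containing 2% B-27 and 20 ng/mL FGF2. Feed once the next day, and collect on the second day, when purity is about 99%.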